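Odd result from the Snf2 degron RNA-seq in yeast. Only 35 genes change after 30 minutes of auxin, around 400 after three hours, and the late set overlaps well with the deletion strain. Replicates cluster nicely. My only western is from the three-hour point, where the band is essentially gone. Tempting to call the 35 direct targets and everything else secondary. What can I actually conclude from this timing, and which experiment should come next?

You can conclude that 35 genes respond early and that prolonged depletion resembles the deletion. You can't yet call the rest secondary, because you don't know how much Snf2 remained at 30 minutes. If half was still there, the 35 may simply be the genes most sensitive to dose.

Even with fast depletion, total RNA lags behind transcription. A transcript with a 30-minute half-life falls only twofold in 30 minutes after an instant, complete shutoff, so the early list favours unstable RNAs and large effects. Conversely, three hours is about two generations, ample for indirect changes. Overlap with the deletion supports specificity, but the deletion contains indirect effects too.

Do a western time course next, at 0, 10, 20, 30, 60 and 180 minutes, using the RNA-seq culture conditions. Harvest straight into TCA so degradation stops, and load the untreated sample at 100, 50, 25 and 10% to judge what remains. Include a tagged strain without TIR1 to check for basal depletion.

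If about 90% is gone by 15 to 20 minutes, the 35 are good candidates for direct targets, though probably an incomplete set. If loss is slow, check whether your receptor is a Skp1-TIR1 fusion, since in budding yeast plain TIR1 tends to be faster, at the cost of more basal depletion. Otherwise, increase TIR1 expression, ideally by inducing it shortly before auxin, or try OsTIR1(F74G) with 1 µM 5-Ph-IAA. Anchor-away is the fallback.

Then measure transcription at the earliest time of near-complete loss and about 30 minutes later. I would use a five-minute 4-thiouracil pulse in low-uracil medium, with three replicates, a labelled pombe spike-in and an auxin-treated untagged control. Pol II ChIP-seq works if labelling is awkward. Genes that respond promptly, are bound by Snf2 and lose promoter accessibility make the strongest case for direct regulation.

Today, you can plot the 30-minute fold changes of the 400 late genes against published mRNA half-lives. If many already lean the same way, especially the short-lived ones, part of your late set is early response that missed the significance cutoff.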